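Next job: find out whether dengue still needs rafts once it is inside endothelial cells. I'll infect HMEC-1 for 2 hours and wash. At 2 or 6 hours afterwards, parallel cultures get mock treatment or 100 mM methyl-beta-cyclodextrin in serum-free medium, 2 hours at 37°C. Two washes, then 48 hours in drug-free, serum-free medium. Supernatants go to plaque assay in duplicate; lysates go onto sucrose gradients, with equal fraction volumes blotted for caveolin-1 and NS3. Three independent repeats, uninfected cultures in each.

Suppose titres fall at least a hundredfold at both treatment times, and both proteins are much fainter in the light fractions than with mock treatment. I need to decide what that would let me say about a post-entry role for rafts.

The comparison assumes that treated and mock cultures differ in raft integrity while retaining similar numbers of working cells. At 100 mM, methyl-beta-cyclodextrin is roughly 130 g/L, some ten to twenty times the concentration usually applied for an hour or less. Two hours at 37°C should strip cholesterol and some phospholipid severely enough to permeabilize and detach much of an endothelial monolayer. The following 48 hours without serum offer little help with recovery.

A hundredfold fall from cell loss alone would require about 99% of the producing cells to disappear. That is plausible at this dose, and less would suffice if survivors were damaged and fewer cells remained for further rounds of infection. Treatment at either time would give the same outcome.

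The gradients provide no independent confirmation. Equal fraction volumes are comparable only if equal amounts of cell material went in, so losing cells makes both caveolin-1 and NS3 fainter. True redistribution would move signal into the dense fractions while roughly preserving the total. Uninfected cultures do not correct for this unless they are also treated and their survival is measured.

The result would most likely reflect cytotoxicity and would not establish a post-entry role for rafts. The treatment should be titrated, starting around 1 to 10 mM for 30 to 60 minutes, with cholesterol measured and viable cells counted after treatment and at harvest. Gradients should receive matched input, with each protein expressed as a share of its total. Reduced yield in healthy cells, reversed by cholesterol add-back, would support a post-entry cholesterol requirement consistent with raft involvement.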